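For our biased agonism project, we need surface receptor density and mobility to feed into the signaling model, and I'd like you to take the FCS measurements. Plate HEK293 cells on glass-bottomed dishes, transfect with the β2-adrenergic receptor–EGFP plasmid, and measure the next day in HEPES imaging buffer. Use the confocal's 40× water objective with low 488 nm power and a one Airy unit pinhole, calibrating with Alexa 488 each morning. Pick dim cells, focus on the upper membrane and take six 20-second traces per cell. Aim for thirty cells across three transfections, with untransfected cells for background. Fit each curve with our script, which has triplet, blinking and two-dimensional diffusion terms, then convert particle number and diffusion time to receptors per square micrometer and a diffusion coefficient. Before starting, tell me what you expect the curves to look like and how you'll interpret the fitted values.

I expect a dominant slow decay from membrane receptors, preceded by triplet relaxation at a few microseconds and EGFP blinking at tens to hundreds of microseconds. With a beam waist near 0.2 µm and diffusion around 0.1 to 0.3 µm²/s, that decay should fall at roughly 30 to 100 ms. The effective area would be about 0.13 µm², so ten particles would mean around 80 per square micrometer.

I doubt one diffusion term will describe everything, though. The focus extends about a micrometer into the cell, where a day after transfection there may be receptor in the ER and vesicles, plus some cleaved EGFP. These could inflate the particle number, and the faster material could add a shoulder around a millisecond. The script might absorb that by lengthening blinking and shortening diffusion, giving a respectable fit with receptors that seem too numerous and too fast. Untransfected cells would not reveal this, because they lack the construct.

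Autofluorescence, by contrast, is covered by those cells, and daily calibration handles the waist. Twenty seconds spans a few hundred transits, so tails will be noisy but usable across six traces. Membrane drift and substantial bleaching should be evident in the count rate. Immobile receptors give no diffusion decay, dark EGFP is invisible and a dimer moves as one particle, so even a clean fit only approximates the mobile receptor density in the dim cells I selected.

I'll acquire the data as you specified, then compare the script's fit with one containing a second diffusion component, keeping blinking below about 300 µs in both. If that consistently removes structured residuals, I'll give the model the slow component's diffusion coefficient and a density from its share of the background-corrected particle number, assuming equal brightness. I won't interpret the fast component as a surface receptor state. If the residuals are already flat, the original fit stands.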